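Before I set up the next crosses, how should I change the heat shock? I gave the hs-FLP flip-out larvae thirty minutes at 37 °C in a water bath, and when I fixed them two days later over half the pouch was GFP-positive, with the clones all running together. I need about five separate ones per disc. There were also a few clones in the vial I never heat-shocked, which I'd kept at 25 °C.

Cut the shock to about 8 minutes at 37 °C. Clone number rises steeply with time and varies between hs-FLP insertions, so try 5, 8 and 12 minutes on parallel vials, with an unshocked control. Keep the two days before fixing if you want clones of the same size.

Use larvae from a 4 to 6 hour egg collection and shock them at the same age each time, since older discs have more cells to flip and give more clones. With shocks this short, warming time matters a lot. Use the same vials and food depth, push the plug down below the waterline, and cool them in room-temperature water straight afterwards.

The clones in your unshocked vial are ordinary hs-FLP leakiness. An occasional one is tolerable, but if most discs have them, raise the crosses at 18 °C until the shock, allowing roughly twice as long to reach the same stage, then move them to 25 °C. Keep FLP and the cassette in separate parental stocks so that flipped cassettes don't accumulate.

If 5 minutes still gives too many, try 10 to 15 minutes at 34 to 35 °C, or a weaker hs-FLP insertion. If the number is right but clones still touch, fix at 36 hours. About ten discs per condition should be enough to choose.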